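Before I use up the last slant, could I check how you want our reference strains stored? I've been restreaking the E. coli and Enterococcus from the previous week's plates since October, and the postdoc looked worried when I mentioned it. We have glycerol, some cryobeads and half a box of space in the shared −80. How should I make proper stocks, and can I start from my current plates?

Make your stocks from the slant, provided it is the original or close to it. Weekly restreaking can select for altered strains, and reference cultures are normally kept within five passages of the supplied culture, which is probably what worried the postdoc.

1. Streak from the slant onto tryptic soy or blood agar and incubate overnight at 35 to 37 °C. You only need a loopful, so keep the rest.
2. Check purity, colony appearance and Gram stain, plus control MICs if you use the strains for susceptibility testing.
3. Suspend several colonies heavily in tryptic soy broth with 15 to 20% sterile glycerol and dispense 0.5 to 1 mL per cryovial. For beads, inoculate the vial, invert it and remove the liquid.
4. Freeze two master and four working vials per strain at −80 °C, labelled with strain, date and passage. Beads make handy working stocks.
5. Streak from one vial after a few days to confirm recovery.

From then on, take a bead or scrape without thawing the vial, subculture weekly at most three times, and return to the freezer monthly.

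If the slant is dead or covers only one strain, get an early stock from a colleague or reorder. Freeze your current cultures only as labelled backups, and compare them with the fresh strains if important results depend on them.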